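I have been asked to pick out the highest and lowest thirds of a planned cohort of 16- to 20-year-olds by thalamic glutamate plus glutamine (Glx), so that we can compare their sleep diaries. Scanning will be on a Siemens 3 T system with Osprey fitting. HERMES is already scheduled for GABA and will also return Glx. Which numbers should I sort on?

My thirds could have different members depending on the scan. In this age group and region, neither HERMES Glx estimate, sum or GABA difference, reliably orders people as conventional short-echo-time PRESS does. A conversion factor would leave the same people in each third. I therefore need 35 ms PRESS in the same voxel as my primary measure. Labs get differing results here, so I will also check both HERMES estimates against our PRESS values, using Spearman correlations with confidence intervals. The groups will be drawn from the PRESS list.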